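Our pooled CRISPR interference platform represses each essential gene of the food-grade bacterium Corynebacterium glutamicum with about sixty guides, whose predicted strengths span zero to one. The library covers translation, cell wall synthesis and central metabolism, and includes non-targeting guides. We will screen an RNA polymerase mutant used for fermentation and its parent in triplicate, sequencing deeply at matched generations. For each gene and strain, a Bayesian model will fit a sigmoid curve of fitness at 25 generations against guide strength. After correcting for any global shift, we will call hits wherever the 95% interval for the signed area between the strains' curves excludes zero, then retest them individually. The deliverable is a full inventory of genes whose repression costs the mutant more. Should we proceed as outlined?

An RNA polymerase mutant may grow more slowly than its parent and express the repression machinery differently. Matching generations handles the first difference, and the global correction should absorb most of the second. Testing hundreds of genes at 95% will also yield some chance hits, but individual retesting will remove those. Retesting cannot recover genes we never called, however, and a full inventory depends on those.

Guides keep depleting throughout the run, so we need to know what remains at the end. A clone growing at half the pool's rate falls behind by 12.5 doublings in 25 generations, or about 6,000-fold. If it began with a thousand reads, we would expect less than one. The same guide might cut growth to a quarter in the mutant, a substantially greater cost, yet both strains would read essentially zero. Deeper sequencing cannot recover cells lost during passaging. Meanwhile, any cells that have inactivated repression keep doubling, so even one escaper in a thousand would dominate that guide's final count.

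For most genes, sixty graded guides protect us, because intermediate strengths stay measurable and reveal a shift between the curves. But where slight repression is already very costly, as is plausible for ribosomal proteins and other translation genes, even weak guides may approach the floor in both strains. Only a few noisy guides would then separate the curves, the signed area would shrink, and its interval could include zero. We would risk missing the most sensitive pathways as a group. The compression is nearly certain, though we cannot tell how many genes it would hide. At five generations, our two example clones would still have roughly 180 and 75 reads, which we could distinguish.

We should therefore proceed with one change: also sample both strains at about five and ten generations, and fit the curves to depletion rates measured after repression takes hold but before each guide bottoms out. The endpoint alone would not justify calling the inventory complete.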